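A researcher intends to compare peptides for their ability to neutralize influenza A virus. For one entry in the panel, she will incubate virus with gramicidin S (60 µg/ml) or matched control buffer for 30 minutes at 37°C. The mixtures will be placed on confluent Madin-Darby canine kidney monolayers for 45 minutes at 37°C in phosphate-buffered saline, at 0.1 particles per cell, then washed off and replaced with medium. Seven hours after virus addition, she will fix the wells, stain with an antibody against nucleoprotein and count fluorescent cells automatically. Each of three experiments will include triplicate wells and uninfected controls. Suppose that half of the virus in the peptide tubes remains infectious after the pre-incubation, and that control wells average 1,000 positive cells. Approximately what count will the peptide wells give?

The peptide goes onto the cells along with the virus. Gramicidin S is a membrane-disrupting peptide, and 60 µg/ml is about 50 µM, at or above the range in which it lyses red cells and kills cultured mammalian cells. No dilution or removal step is described, and the monolayers receive it for 45 minutes at 37°C without serum to bind it. Washing afterwards will not undo that damage.

With healthy cells, infection at this low multiplicity would be nearly proportional to infectious dose, giving about 500 positives. Here, many cells will be permeabilized, detach or fail to make nucleoprotein, so the count will probably be far below 500 and could approach zero. The exact number cannot be predicted, and it would exaggerate neutralization. Uninfected controls without peptide would not reveal the cause.

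She should dilute the mixtures to a nontoxic peptide concentration, starting with correspondingly more virus, or remove free peptide before inoculation. Peptide-only viability wells, total nuclear counts, and cells pretreated with peptide before infection would show whether the remaining effect is on the virus.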